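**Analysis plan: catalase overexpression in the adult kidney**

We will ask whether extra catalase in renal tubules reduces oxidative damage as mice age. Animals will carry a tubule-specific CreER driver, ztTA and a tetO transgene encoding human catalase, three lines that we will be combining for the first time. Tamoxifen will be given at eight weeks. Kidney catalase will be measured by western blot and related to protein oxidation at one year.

**Requirement before expansion.** Main-cohort breeding will wait for protein measurements from the complete cross. Converters that drive fluorescent reporters efficiently can fail with other responders, and such a failure here would cost a year without testing our hypothesis.

**Samples.** We will compare about four induced triple transgenics, four uninduced triples and four nontransgenics, collecting kidneys 14 days after dosing begins. Blots will carry about 30 μg of protein per lane and a lysate positive for human catalase.

**Calculation.** A human-specific antibody will identify transgenic protein. Fold expression will be each animal's total catalase/GAPDH ratio divided by the mean nontransgenic ratio. Leak will be assessed in the uninduced triples.

**Decisions.** Expression without tamoxifen will prompt testing of CreER-negative mice. If human catalase appears only in the positive control, we will verify genotypes and assay stop-cassette excision by PCR. Absent excision will direct us to the dosing and driver. Successful excision will lead us to examine tTA and the responder, or to repeat the pilot with ROSA-LNL-tTA. We will breed the aging cohort from the first combination that gives adequate, induction-dependent catalase.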